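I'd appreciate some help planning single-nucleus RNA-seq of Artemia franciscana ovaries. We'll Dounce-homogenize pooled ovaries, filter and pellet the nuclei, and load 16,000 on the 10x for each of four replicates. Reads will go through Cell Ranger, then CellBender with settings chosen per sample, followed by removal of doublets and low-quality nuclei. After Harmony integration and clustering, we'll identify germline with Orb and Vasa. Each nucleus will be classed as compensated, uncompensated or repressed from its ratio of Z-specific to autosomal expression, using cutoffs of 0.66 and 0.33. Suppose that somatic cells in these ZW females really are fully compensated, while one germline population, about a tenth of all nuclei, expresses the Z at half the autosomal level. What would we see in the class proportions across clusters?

You should see mostly compensated nuclei in the somatic clusters, and an Orb- and Vasa-positive population in which uncompensated nuclei are strongly enriched and probably the majority.

A ratio of 0.5 sits in the middle of your uncompensated window, while 1 is well above it. Counting noise will spill some nuclei across the cutoffs. As a rough illustration, with 30 Z-specific counts per somatic nucleus and 15 per germline nucleus, about 80% of that germline population would be called uncompensated, with the rest split between the other classes, and only a few percent of somatic nuclei would be. Lower depth would blur this further.

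CellBender is unlikely to create or erase the pattern. It has no knowledge of chromosomes, and manufacturing this difference would require removing half the Z counts, relative to autosomal counts, in just one population. Any leftover ambient RNA would be largely somatic, so even 10% contamination would only move 0.5 to roughly 0.55. A tenth of the nuclei gives you thousands across the four replicates, ample to resolve that cluster.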